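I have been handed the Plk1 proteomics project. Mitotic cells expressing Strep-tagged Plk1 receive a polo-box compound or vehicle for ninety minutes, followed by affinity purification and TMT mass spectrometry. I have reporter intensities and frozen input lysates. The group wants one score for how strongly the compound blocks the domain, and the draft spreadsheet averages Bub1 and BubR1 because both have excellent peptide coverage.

A mass spectrometer cannot tell me why a protein left the bait. Both chosen partners need Cdk1 priming, which probably weakens when Plk1 is inhibited, even during arrest. That could remove a third to over half of their signal, and averaging preserves a shared bias.

I will base the score on self-primed PBIP1, listed as CENPU, whose phosphorylated form is the one that co-purifies. For each channel, R is its background-corrected intensity divided by bait intensity. Then F = R(compound)/R(vehicle), and apparent inhibition is 1 − F.

Total CENPU abundance will not show whether priming survived, so I need an input blot resolving its phosphorylated forms. If those decline, I will shorten treatment.

I also need channels for a compound-resistant bait, verified in vitro for resistance and phosphopeptide binding. CENPU should hold near F = 1 there, while anything that drops is being lost indirectly or off-target.

Labs disagree about this effect and the evidence is limited, so I will look at Bub1 and BubR1 in those channels to test it here.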